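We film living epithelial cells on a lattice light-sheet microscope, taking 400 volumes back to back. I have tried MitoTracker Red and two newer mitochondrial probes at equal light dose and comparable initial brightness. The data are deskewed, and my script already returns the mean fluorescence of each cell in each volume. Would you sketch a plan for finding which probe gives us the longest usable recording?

Your script needs to know where the fluorescence is. Even a light sheet can stress mitochondria enough for a probe to migrate into the endoplasmic reticulum (ER). It remains visible there, so cell means can rise early, exaggerate usable lifetime and reorder your candidates.

Have the script segment mitochondria in three dimensions, recomputing Otsu's threshold on a mildly blurred copy of every volume. Review overlays from the beginning, middle and end. If ER gets in or faint mitochondria drop out, truncate the analysis.

Apply the masks to the unblurred volumes. Retention is the mitochondrial mean minus cell-free background, divided by that same difference in volume one. Graph it with your whole-cell retention, and tabulate its final value and the volume where it crosses 0.8.

Give stray signal its own graph: divide the cytoplasmic mean outside slightly dilated masks by the mitochondrial mean, subtracting background from both. Also record when tubules become 25% wider, remembering that limited resolution can conceal early swelling.

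These masks and ratios are working tools without formal validation. Trust a winner that survives small threshold adjustments.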